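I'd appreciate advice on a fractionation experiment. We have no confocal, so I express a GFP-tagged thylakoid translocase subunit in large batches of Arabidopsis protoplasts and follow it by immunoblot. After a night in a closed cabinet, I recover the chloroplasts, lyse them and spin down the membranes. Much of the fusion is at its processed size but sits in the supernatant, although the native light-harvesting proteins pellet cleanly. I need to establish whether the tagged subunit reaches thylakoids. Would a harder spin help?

Your thylakoids already pellet, so look first at the cabinet. Protein import carries on without light, whereas delivery to thylakoids can stall. Your blot may be faithfully showing a stromal pool created by the incubation.

Move the donor plants to a reversed cycle with 12 hours of light, so your overnight expression happens in their daytime. Halve the next washed batch in W5. Keep both halves at 22 °C for 12 hours, with one under the plants' usual lamps and the other covered. Fractionate them identically, load equivalent proportions, and probe for GFP plus stromal, thylakoid and inner envelope markers. Separate envelopes from thylakoids, since a crude pellet can contain both.

If illumination shifts the fusion into the thylakoid fraction while the stromal marker stays soluble, base your assignment on the lit sample. If the halves match, either incubation is suitable. The evidence for this effect comes from imaging one overexpressed protein and its truncations, so keep the covered half as your check. Follow with carbonate extraction and protease protection before claiming insertion.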